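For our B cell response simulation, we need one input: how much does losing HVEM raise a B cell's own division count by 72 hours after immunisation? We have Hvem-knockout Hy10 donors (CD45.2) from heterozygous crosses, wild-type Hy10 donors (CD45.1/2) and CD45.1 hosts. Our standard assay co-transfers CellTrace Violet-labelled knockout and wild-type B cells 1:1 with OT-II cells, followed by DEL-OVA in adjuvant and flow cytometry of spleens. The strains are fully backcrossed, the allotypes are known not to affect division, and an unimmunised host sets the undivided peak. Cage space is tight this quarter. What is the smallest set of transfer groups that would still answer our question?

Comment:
The tempting minimum is our standard mixed transfer alone, since both genotypes then share a host, an antigen dose and a stain. With backcrossed strains and neutral allotypes, we have no reason to spend cages on a marker swap, and rejection is unlikely to matter within three days.

We should ask whether the cells we recover represent those that responded. By 72 hours, activated Hy10 cells should still be largely in the spleen, ahead of substantial plasmablast export, and CellTrace Violet should resolve most of the divisions completed. Neither departure nor dye exhaustion justifies another tissue or time point.

The harder matter is where the T cell help goes. HVEM on a B cell engages BTLA on the helper cell and restrains the help delivered, and both of our populations draw on the same OT-II pool. If that pool is limiting, knockout cells may take help that their wild-type neighbours would otherwise have received. The gap within a mouse would then combine knockout gain with wild-type loss. The same gap could arise from knockouts dividing more, wild types dividing less, or both, and our simulation would treat all of it as extra division. More mice with the same mixture cannot separate those cases.

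Transferring knockouts alone would remove the competitor, but would describe a response in which every transferred B cell lacks HVEM. What we lack is a baseline for normal cells facing normal competitors, and our heterozygous crosses already supply suitable CD45.2 wild-type littermates.

We will therefore run two immunised groups, knockout plus CD45.1/2 wild type and littermate wild type plus CD45.1/2 wild type, with identical B cell and OT-II numbers, keeping the one unimmunised host. Our input will be the difference in mean divisions between the two CD45.2 populations, while the shared CD45.1/2 partner shows whether neighbours were suppressed. Such suppression is only a risk, but we are fairly sure it is plausible enough to earn the second group its cage space.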